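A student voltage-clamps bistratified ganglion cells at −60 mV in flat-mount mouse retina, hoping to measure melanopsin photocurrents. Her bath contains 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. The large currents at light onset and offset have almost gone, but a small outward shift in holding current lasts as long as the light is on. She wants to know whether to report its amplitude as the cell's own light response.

Add 1 μM ACET, a selective GluK1 kainate receptor antagonist, before assigning this current to melanopsin.

**Question 1. Why might her three drugs be insufficient?**

OFF bipolar cells receive cone input through GluK1-containing receptors, which 40 μM DNQX may block incompletely. Some excitation then reaches the ganglion cell in darkness, and light withdraws it. Losing that inward current looks like an outward shift. An unclamped cell would hyperpolarize throughout the step and might burst at offset.

**Question 2. How should she run the experiment?**

She should record in control medium, then in L-AP4, then with D-AP5 and DNQX added, and finally with ACET added. Apparent ON cells need every stage too, because L-AP4 can unmask OFF input. At each stage, she should give 15-second steps from about 11 to 13.5 log photons/cm²/s, subtract baseline from the current in the last five seconds, and examine offset separately. Other retinas should stay in the three drugs for equally long, so that slow wash-in is not credited to ACET.

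**Question 3. What would settle the interpretation?**

An outward shift that changes little with intensity and largely vanishes in ACET indicates OFF leakage. Melanopsin should produce a slow inward current that needs roughly 12 log photons/cm²/s, grows with intensity, decays over many seconds and survives ACET. Melanopsin staining and tracer coupling would then help distinguish an intrinsic current from a relayed one.

The evidence for leakage is narrow, the receptors' location is inferred, and results are mixed between labs. She should therefore check her own preparation by also recording membrane voltage during long steps before and after ACET. Population spike recordings cannot replace that check, since they may miss the leakage.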